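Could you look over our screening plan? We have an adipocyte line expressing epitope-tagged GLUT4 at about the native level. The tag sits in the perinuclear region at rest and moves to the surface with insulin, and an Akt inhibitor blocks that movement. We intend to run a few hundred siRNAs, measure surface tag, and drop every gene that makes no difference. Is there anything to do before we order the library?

Tagged GLUT4 can pass all those checks and still barely register knockdowns that affect endogenous GLUT4. First deplete about ten known regulators equally in your line and its parent. Measure surface tag in yours, surface endogenous GLUT4 in the parent, and surface transferrin receptor in both. Divide each signal by its non-targeting control, then regress reporter-line responses on parental responses. Proceed if the GLUT4 slope approaches one with only replicate-level scatter. If only the receptor slope does, screen in parental cells. Either way, retest important negatives there before dropping them.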